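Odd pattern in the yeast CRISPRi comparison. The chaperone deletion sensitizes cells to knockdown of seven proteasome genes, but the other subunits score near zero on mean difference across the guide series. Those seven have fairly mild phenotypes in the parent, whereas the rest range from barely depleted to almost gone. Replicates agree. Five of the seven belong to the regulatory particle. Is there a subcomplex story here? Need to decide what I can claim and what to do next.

Probably not on this evidence. The likelier explanation is that those seven have guides in the range where sensitization is visible. Barely depleted genes may have too little knockdown, while those almost gone in the parent have no room to get worse, except perhaps with their weakest guides, and both give a mean difference near zero. Also, the regulatory particle accounts for about 19 of the 33 subunits, so you'd expect four of seven by chance.

You can claim that the deletion sensitizes cells to knockdown of seven proteasome genes. You can't yet claim subcomplex specificity, or that the other subunits don't interact. I'd proceed in this order:

1. Plot mutant against parent fitness for every proteasome guide, coloured by core, base and lid, and flag those near the count floor. One shared curve suggests general proteasome sensitivity. Separation at matched parent fitness would be real evidence for specificity.

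2. Overlay guides against unrelated essential genes. If they shift just as much, you may be seeing a generally sick mutant or a difference in doublings or repression.

3. Rescore using only guides with mild to intermediate effects in the parent, ideally selecting on one replicate and scoring on the others. If you have predicted guide strengths, also compare every gene's fitted fitness at zero strength (or the weakest covered), without forcing curves through zero, and keep hits from either score. This may recover severely depleted subunits, but check that several weak guides agree and sit above the count floor. Call genes unresolved if all their guides are inactive or bottom out in both strains.

4. Retest two or three subunits each from core, base and lid, including some current negatives. Use weaker guides or earlier sampling for the severe ones and new guides for the inactive ones. Check knockdown by RT-qPCR, and compare growth with the product of the two single effects.

5. If a subcomplex difference survives, complement the deletion and run native gels with an in-gel peptidase assay and subunit blots to look for an assembly defect. Keep ATP and magnesium in the buffers so the 26S stays intact.

If your chaperone is a dedicated assembly factor such as Nas2, Nas6, Hsm3 or Rpn14, specificity is more plausible and I'd start the gels now.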